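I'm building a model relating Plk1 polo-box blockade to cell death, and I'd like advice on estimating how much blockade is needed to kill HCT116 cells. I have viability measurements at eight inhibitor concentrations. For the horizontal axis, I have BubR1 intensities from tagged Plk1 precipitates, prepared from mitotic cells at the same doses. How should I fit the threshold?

Partner recovery reflects docking-site phosphorylation as well as domain availability. Cdk1 primes BubR1, and blocking Plk1 probably lowers Cdk1 activity. Recovery can therefore slip by a third to upwards of half with no displacement, even when nocodazole and okadaic acid are present. Your threshold could come out too high, so rebuild the axis first.

At every dose, blot for the phosphorylated, slower form of PBIP1/CENP-U, which relies on Plk1 for priming. Subtract background, normalize to bait, and divide by the corresponding vehicle value to obtain F.

Run the same titration with a contact-site mutant that you have shown to resist the compound while still binding phosphopeptide. Its F should stay around 1. Flag doses where it falls, since they have indirect or off-target effects. Wherever phospho-PBIP1 declines in the wild-type input, repeat with briefer exposure.

Then fit viability against wild-type 1 − F, using doses that pass both checks.

The evidence is thin and not every laboratory sees this pattern. Look for BubR1 loss from your mutant to judge whether the original axis was distorted.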